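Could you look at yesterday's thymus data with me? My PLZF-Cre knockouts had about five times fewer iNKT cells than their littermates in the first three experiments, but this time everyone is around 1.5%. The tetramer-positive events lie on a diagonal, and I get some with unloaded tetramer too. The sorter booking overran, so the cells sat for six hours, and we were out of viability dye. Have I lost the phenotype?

I doubt you've lost it. A diagonal population that also appears with unloaded tetramer is nonspecific signal, most likely from dead and dying thymocytes after the six-hour wait. They bind reagents indiscriminately and autofluoresce, and since real iNKT cells are only around 0.5% of a B6 thymus, that background could easily bury a fivefold difference.

For yesterday's files, tighten the scatter gate to remove low forward scatter events, exclude doublets, and gate out anything bright in an unused channel. Then plot tetramer against TCR beta and look for a discrete, TCR-intermediate cluster off the diagonal, using identical gates on the unloaded control. If you included CD24, the mature iNKT cells will be low for it. Backgating the diagonal is the quickest check: if it falls among the small, granular events, dead cells are your answer.

If those events look healthy, consider tetramer aggregates, which give very bright, scattered events and are removed by spinning the reagent at top speed in a cold microfuge for five to ten minutes. Check compensation against your single stains too, since spillover can also produce a diagonal. Even if regating restores the difference, I'd record this run as a technical failure, on the grounds of the unloaded control, and repeat it.

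Next time, harvest once the instrument slot is secure, keep the cells on ice in buffer with 2% serum, and include Fc block, a viability dye and a B220 dump channel. DAPI or 7-AAD from a neighbouring lab will do for unfixed cells. Collect at least half a million live singlets and report absolute numbers as well as percentages. If you only need analysis, staining with a fixable dye and fixing afterwards makes an overrun harmless.

I'd only question the phenotype if a clean repeat, with an essentially empty unloaded gate, still showed no difference. In that case, regenotype for both Cre and the floxed allele, so save tissue from each mouse.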